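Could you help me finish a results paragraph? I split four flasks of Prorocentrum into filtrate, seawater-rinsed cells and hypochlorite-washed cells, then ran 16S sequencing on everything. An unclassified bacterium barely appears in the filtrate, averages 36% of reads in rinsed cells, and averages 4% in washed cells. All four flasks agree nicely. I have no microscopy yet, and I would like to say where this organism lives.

Most people would first call it an epibiont, but an internal bacterium can give the same numbers. Hypochlorite might damage DNA inside the alga, or the bacterium might replicate inside while being more numerous outside. Either effect would recur in all four flasks.

For now, report both percentages and describe it as closely associated, with its location unresolved. List those two possibilities alongside surface attachment. Next, perform taxon-specific fluorescence in situ hybridization with an antisense control, and examine orthogonal confocal views of many cells before assigning a location.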